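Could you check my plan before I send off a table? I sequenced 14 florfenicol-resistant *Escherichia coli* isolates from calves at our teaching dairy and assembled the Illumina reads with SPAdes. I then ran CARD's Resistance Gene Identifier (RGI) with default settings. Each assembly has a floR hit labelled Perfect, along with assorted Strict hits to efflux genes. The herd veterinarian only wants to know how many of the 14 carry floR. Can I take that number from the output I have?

Yes, you can report that all 14 carry floR.

A default run can undercount carriers when a variant differs enough from the reference to fall below CARD's bitscore cutoff. Even a full-length, 99%-identical protein can then be classed as Loose and left out. An isolate with no hit would therefore call for including Loose hits, judging their identity and coverage, and consulting a second tool.

However, every one of your isolates has a Perfect hit, meaning that its predicted protein matches the reference exactly along its whole length. You have no negatives in which a carrier could be hiding, so a wider search cannot raise the count.

1. Select the floR rows from your existing output.
2. Count each isolate once, even if it has several copies.
3. Report "floR detected in 14 of 14 isolates, all Perfect hits", with your RGI and CARD versions and settings.
4. List the susceptibility results alongside, and tell the veterinarian that the count describes these resistant isolates and does not estimate prevalence in the herd.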